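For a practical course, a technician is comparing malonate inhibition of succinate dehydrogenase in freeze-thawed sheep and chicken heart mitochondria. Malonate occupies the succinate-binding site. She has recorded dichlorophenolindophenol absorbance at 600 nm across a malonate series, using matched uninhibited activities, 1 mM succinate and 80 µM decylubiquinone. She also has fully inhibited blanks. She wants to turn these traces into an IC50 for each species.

The analysis follows from the path of the electrons.

1. Succinate is oxidized at one site on the enzyme, and quinone is reduced at another. Reduced quinone then bleaches the dye, so the initial fall in absorbance per minute is proportional to enzyme rate plus background.

2. Subtract the fully inhibited blank's rate from each measured rate to obtain v. Call the corrected rate without malonate v0. Path length and extinction coefficient cancel in v/v0.

3. For an inhibitor I competing with a substrate S, the rate is v = Vmax[S]/(Km(1 + [I]/Ki) + [S]). Here Ki is the inhibition constant, and Vmax and Km are the apparent values under the assay conditions.

4. Dividing by the uninhibited rate gives v/v0 = 1/(1 + [I]/IC50), where IC50 = Ki × (1 + [S]/Km). The substrate that drives IC50 upward is therefore the one sharing the inhibitor's site.

5. Identify that substrate. For a carboxamide fungicide it would be quinone, and added decylubiquinone would weaken inhibition by a factor that could vary between species. One would then omit quinone, follow succinate:cytochrome c reductase and check complex III with glycerol-3-phosphate. Malonate occupies the succinate site, so S is succinate and decylubiquinone does not compete with it. The ordinary dye assay is appropriate, and the existing traces can be used.

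6. Confirm that the curves are comparable. Both were recorded at the same succinate concentration and starting activity, so neither setting accounts for a difference between them.

7. Fit each species to v/v0 = 1/(1 + ([I]/IC50)^h). The slope h should be near one for simple competition. Check that the concentrations tested lie on both sides of half inhibition.

8. Report both IC50s with their uncertainties, stating that they apply at 1 mM succinate in this assay. Converting them to Ki would also require each preparation's succinate Km, measured under the same conditions.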